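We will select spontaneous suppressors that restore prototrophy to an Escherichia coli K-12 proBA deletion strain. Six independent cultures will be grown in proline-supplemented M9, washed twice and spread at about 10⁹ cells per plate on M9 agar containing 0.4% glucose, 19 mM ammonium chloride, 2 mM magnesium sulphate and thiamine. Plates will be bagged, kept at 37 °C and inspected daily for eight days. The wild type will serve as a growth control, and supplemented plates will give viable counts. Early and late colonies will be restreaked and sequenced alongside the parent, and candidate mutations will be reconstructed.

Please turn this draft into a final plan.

A deletion cannot revert, so this selection depends on glutamate reaching proline by another route, and the arginine pathway offers a plausible one. If ArgD activity falls, N-acetylglutamate semialdehyde should accumulate, and ArgE can deacetylate it to the very intermediate that ProB and ProA normally supply. That compound cyclizes spontaneously, and the intact ProC reduces it to proline. Added arginine would shut this route down through repression and feedback inhibition, but your plates contain none.

The opposite risk is that diverting the intermediate leaves suppressors starved of arginine. I doubt this will defeat the selection, because other aminotransferases overlap with ArgD and should maintain some flow to ornithine, even with ample ammonium. Partial loss of function is also available, and eight days in bags gives slow growers time to appear. Since many different mutations can impair a gene, 10⁹ cells per plate is probably enough.

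Proline carried over from the cultures could support a little background growth, but after two washes the remainder will be shared among so many cells that it should soon be exhausted. Proline released by dying cells or excreted by true suppressors could feed satellites that resemble late mutants. Those should fail when restreaked on the same selective agar, before any sequencing is spent on them.

Colonies from one culture may be siblings, and late ones may have arisen on the plate. Both would complicate a mutation rate estimate, but neither prevents you from identifying suppressors. The six cultures provide independent origins, the parental sequence excludes existing variants, and reconstruction separates causes from passengers.

Run the draft as written, taking early and late colonies from all six cultures through restreaking and sequencing, and accept a mutation as a suppressor when its reconstruction lets the parent grow without proline.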